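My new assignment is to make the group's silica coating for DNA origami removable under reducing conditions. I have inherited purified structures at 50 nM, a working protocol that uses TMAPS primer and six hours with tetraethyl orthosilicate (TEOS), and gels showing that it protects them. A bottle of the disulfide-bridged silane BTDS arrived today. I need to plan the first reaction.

Most people would blend BTDS into the existing recipe. However, even one part TEOS to five of BTDS can leave a coating that withstands glutathione, probably because TEOS forms its network sooner. I will replace it completely and allow for slower growth. Per mole of nucleobases, I need six moles of TMAPS, followed by 125 of undiluted BTDS and four days of rotation. Support for this is limited and varies between labs, so I will verify that my coated structures tolerate magnesium removal before glutathione treatment and disintegrate after it.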